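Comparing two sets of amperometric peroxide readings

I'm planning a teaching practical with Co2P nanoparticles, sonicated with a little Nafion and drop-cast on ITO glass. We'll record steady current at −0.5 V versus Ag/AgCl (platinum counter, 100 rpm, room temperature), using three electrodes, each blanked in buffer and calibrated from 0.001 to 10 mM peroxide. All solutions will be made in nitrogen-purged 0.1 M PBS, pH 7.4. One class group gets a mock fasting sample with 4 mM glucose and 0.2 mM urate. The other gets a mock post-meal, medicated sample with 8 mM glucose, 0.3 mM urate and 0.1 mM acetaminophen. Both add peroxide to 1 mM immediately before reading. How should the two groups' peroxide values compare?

Both samples contain 1 mM peroxide, so I need to ask whether the extra 4 mM glucose, 0.1 mM urate and 0.1 mM acetaminophen could add current or remove peroxide.

My first thought is that urate and acetaminophen are familiar interferents in peroxide sensors. But they interfere by being oxidised, at potentials of roughly +0.3 to +0.5 V or above. Here the electrode sits at −0.5 V and reduces peroxide, so neither can be oxidised, and neither is readily reduced there. Glucose gives me a moment's pause because it is more concentrated and cobalt materials can oxidise it. That, though, needs high-valent cobalt, generated at positive potentials and usually in alkali. To shift the result by 10%, the additives would have to supply the current of 0.1 mM peroxide, and I would expect far less under these conditions.

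Could they lower the signal indirectly, by consuming peroxide or coating the catalyst? Their uncatalysed reactions with peroxide are slow at neutral pH and room temperature, the mock samples contain no catalase or peroxidase, and the peroxide goes in immediately before reading. There is no protein to foul the film, and the oxidation products that can make acetaminophen troublesome should scarcely form at this potential. Any loss should be small beside ordinary electrode drift.

I also wonder about air getting back in, since oxygen can be reduced at −0.5 V. Both samples and the standards start in the same purged buffer, however, so similar handling leaves little reason for a systematic difference between groups.

I therefore expect both groups to report about 1 mM peroxide, with a ratio close to one and no meaningful shift in the post-meal, medicated sample. Raw currents may differ between drop-cast electrodes, but each electrode's own blank and calibration will account for that.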